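A step meant to remove rubbish can take the best of the sample with it. That's what I draw from my reading on infected leaves. Pathogen proteins associated with host uptake compartments come mostly from a slower pellet that is tempting to discard, probably because the compartments are larger than expected. The sorting criterion is tied to the target.

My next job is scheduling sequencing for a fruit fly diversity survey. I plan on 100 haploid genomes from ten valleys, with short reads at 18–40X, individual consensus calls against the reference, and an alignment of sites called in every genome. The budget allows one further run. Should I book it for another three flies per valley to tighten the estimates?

My alignment rule sorts too, and the incomplete sites are my discarded pellet. Variable sites drop out most readily, and every added fly is another opportunity to lose one. Extra replicates would thus push diversity further down and toward the reference, while the filter disguised the bias from shallow genomes. Unlike a spin, this loss grows with sample size.

I'll abandon the completeness rule and count replicates by depth. Before booking, I'll calculate distances over each pair's jointly called sites and plot depth against distance to a panel about equally related to all valleys. Genomes past the plateau's start, possibly 25X, form the main analysis. The spare run goes first to valleys with fewer than two of those, and anything still shallow gets compared only at matching depth.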